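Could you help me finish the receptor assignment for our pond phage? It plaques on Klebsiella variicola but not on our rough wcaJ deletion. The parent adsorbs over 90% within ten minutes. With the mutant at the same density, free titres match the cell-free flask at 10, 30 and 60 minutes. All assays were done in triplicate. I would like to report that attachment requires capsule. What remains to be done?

Go ahead with that reading. Extra work is warranted when a rough mutant still binds phage, sometimes slowly, because leftover large polysaccharide can be mistaken for a second receptor. That calls for polysaccharide gels and early and late comparisons of different mutants. Reports of the effect are mixed, so each system needs checking, and your 60-minute sample already does that: binding stays at background, leaving nothing to explain.

Complement wcaJ alongside an empty-vector control, and confirm that mucoidy, adsorption and plaques return. Then report that attachment requires capsule.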